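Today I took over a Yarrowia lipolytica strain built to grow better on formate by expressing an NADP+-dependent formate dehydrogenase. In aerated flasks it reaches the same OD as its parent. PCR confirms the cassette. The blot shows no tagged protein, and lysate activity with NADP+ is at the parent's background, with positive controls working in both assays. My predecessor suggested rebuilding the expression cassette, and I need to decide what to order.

An active NADPH enzyme can sometimes hide its benefit by raising oxidative stress, especially on formate. Findings vary among labs, so I would check that by comparing both strains with and without an antioxidant. Here, though, there is neither protein nor activity, so there is no extra NADPH to help or harm. Rebuilding is right. I'll sequence the cassette, correct any error or change the promoter, and screen fresh transformants for protein and activity. Then I'll repeat the ordinary growth comparison with three independent active clones.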